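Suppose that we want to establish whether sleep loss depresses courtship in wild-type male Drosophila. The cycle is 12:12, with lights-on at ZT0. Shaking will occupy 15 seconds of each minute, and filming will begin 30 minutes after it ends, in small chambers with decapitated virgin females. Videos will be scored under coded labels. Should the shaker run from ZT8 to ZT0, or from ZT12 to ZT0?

Scorer bias is the obvious worry, but the coded labels deal with it. The real choice concerns how much treatment precedes a reading taken at a daily peak of activity. A modest burden may leave no mark at such a time, perhaps because arousal conceals it, although this is untested. The shorter option here risks a false verdict that sleep is irrelevant to courtship.

Which schedules work has to be learned by experiment. ZT12-ZT0 leaves courtship near normal, twelve hours shifted to ZT16-ZT4 lower it, and sixteen hours depress it severely. We therefore choose ZT8-ZT0, with about 24 males per group and undisturbed controls tested alongside.

That schedule contains 240 minutes of actual shaking. To distinguish lost sleep from mechanical stress, we give another group the same 240 minutes over ZT16-ZT0, at 30 seconds per minute. If prolonged sleep loss is responsible, this group should court considerably more.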